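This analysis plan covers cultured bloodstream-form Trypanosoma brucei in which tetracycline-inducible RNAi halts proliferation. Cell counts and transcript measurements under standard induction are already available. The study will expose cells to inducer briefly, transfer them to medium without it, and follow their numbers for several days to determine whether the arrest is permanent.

Recovery will be assessed at the lowest doxycycline concentration that reproduces full arrest in every replicate. To identify it, we will test roughly threefold steps on both sides of 300 pg/ml against standard induction, using tetracycline-free serum. Surplus inducer could survive washing and make arrest appear irreversible, whereas minimal doxycycline can permit recovery despite its tight repressor binding. Tetracycline requires several times more and is described as less reproducible. Evidence for that preference and the starting dose is limited, so each clone and target will receive its own repeated titration.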